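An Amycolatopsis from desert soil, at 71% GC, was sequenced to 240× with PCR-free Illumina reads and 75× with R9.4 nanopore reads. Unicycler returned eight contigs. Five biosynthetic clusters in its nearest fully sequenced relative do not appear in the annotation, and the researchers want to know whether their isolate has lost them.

Extreme GC can leave regions with few Illumina reads, whatever the mean depth. Unicycler builds its graph from those reads, so entire clusters can drop out. Recovering them requires bypassing that graph. Assemble the nanopore reads alone, polish with the short reads, and compare both assemblies by nucleotide alignment. Call a cluster absent only if the long-read assembly lacks it and raw long reads mapped to the relative agree. Omissions can reach roughly a tenth of a genome, but laboratories' results differ, with near-complete hybrids possible at 30–68% GC, so check this strain directly.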